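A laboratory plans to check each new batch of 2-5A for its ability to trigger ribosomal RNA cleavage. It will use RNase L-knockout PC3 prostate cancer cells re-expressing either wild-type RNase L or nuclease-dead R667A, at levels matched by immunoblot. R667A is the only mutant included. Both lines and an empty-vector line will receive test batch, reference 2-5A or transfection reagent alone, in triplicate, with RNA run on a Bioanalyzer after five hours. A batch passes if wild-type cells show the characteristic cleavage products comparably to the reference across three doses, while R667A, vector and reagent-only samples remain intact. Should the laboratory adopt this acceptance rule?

The comparison that decides acceptance is between test and reference 2-5A in the same wild-type cells, with the same transfection reagent, incubation and readout. Cell background and RNase L abundance are therefore shared, and a day of poor transfection would show up in the reference as well.

What can differ is the composition of the batches. A preparation containing less active oligomer, through degradation or an excess of inactive dimer, should produce less cleavage. One saturating dose could hide that weakness, but comparison across three doses makes this much less likely, and triplicates show how much variation comes from delivery. The rule needs only to establish comparable activity, without assigning an exact potency.

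A batch might also carry a contaminating nuclease or something toxic that degrades RNA. Such damage would not depend on RNase L catalysis, so it should appear in the R667A and vector cells receiving the same batch, which would then fail. Nonspecific degradation is also unlikely to reproduce the characteristic discrete products on a Bioanalyzer. Double-stranded RNA carried over from enzymatic synthesis could activate RNase L indirectly, but ordinary purification separates it from these small oligomers, and it would have to mimic the reference across the dose series to rescue an inactive batch. That is a remote route to a false pass.

Among the cell lines, unequal expression could make a mutant look inactive merely because it is scarce, but the immunoblot matching excludes this. The knockout removes endogenous enzyme, and reagent-only wells reveal damage from transfection itself. Whether R667A retains binding or other noncatalytic functions does not matter when its sole job is to show that cleavage requires the nuclease. Additional mutants would address how RNase L is activated, without changing the decision about any batch.

The readout directly measures the activity for which the material is being accepted, and the plausible sources of misleading cleavage are already controlled. The laboratory should adopt the rule as written.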